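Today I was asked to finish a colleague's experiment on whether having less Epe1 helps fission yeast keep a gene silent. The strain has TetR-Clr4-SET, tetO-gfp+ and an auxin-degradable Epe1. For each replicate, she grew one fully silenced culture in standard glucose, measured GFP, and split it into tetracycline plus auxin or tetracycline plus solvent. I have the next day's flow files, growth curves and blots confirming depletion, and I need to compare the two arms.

The obvious calculation is final off fraction over initial off fraction, and here it is right. I would distrust it if Epe1 had been lowered beforehand through git3Δ or low glucose, which can weaken silencing before release and leave starting states that no ratio equalizes. But her arms came from one silenced flask, and depletion began only at release, so they started with the same chromatin. I'll apply one gate set on GFP-negative cells, calculate the ratio for each pair, and compare at matched doublings. Higher retention with auxin will support better maintenance.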